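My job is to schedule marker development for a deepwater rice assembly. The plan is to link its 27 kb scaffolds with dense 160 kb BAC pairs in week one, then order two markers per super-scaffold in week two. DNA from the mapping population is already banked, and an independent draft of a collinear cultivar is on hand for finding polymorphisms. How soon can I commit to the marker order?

Growing the population usually sets the pace, but the banked DNA takes that off my calendar.

The date really depends on whether the chains are sound, and these would be built from links far longer than their members. Such links hop past adjacent pieces, leaving them to collect in parallel chains over the same stretch, each with gaps standing in for the rest.

At 160 kb against 27 kb, I would be connecting about every sixth scaffold. Dense ends won't reliably merge those chains. I would be buying markers for overlapping super-scaffolds with an inflated total length, and still lack local order.

Week two is therefore premature, because a round of closer-range linking belongs ahead of the BACs. The cultivar draft can supply it with no wait for sequencing, however patchy it looks. I will book time to find unique anchors and join scaffolds that are consecutive on its scaffolds, with two pieces of support apiece, adopting order, orientation and rough distances but no sequence. BAC linking comes next. I will release the marker order once the total span is near the size estimated from our original scaffolds plus unassembled reads.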